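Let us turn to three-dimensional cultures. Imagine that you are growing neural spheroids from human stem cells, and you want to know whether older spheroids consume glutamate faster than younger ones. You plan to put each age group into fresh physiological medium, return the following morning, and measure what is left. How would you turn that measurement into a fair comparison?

You can divide a loss by a day only if the supply lasted the day. Established patient-derived glioblastoma monolayers in serum-free Plasmax use up roughly 100 µM glutamate in about 3 hours, so a daily average is too low by about eightfold or more. Laboratories do not all get the same result, and spheroids lie outside the setting where it is established. Test yours.

Keep your normal culture conditions and assay the medium at 0, 1, 3 and 24 hours, alongside matching wells without spheroids. A steady change with plenty left means your overnight sample is fine. Late exhaustion or a plateau calls for more time points.

And if glutamate vanishes within hours, only in the spheroid wells? Then sample several times in the first 3 hours, an approach supported by bench experience rather than a formal comparison with endpoints. Take the rate of loss from the opening straight stretch, well above the detection limit. Subtract the cell-free rate, multiply by volume, divide by protein, and compare your age groups on that number.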